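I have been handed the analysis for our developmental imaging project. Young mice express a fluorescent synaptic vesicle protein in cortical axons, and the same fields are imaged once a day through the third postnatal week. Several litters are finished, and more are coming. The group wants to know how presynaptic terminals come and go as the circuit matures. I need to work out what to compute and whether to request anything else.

I should take net density from the daily stacks and request rapid movies for anything involving individual puncta. At these ages, puncta shift, divide and fuse within minutes. If I matched them overnight, each relocation would become a false loss plus a false gain, probably most often in the youngest animals. Keeping only big puncta would not help enough, because they move too, and a wider search radius would pick up neighbors.

For the existing data, I will do the following.

1. I will find the same volume from vessel shadows and count in 3D with fixed settings, starting with diameters of 0.5–5 µm.
2. I will drop sessions with encroaching bone or shifted mean punctum intensity, since detectability affects counts.
3. I will compute D = count/volume and 100 × (D₂ − D₁)/D₁, using three-day bins if necessary.
4. I will plot fields individually, account for those sharing a mouse, and label the result net change. Equal gains and losses will be invisible.

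The coming litters will supply the dynamics.

1. At each age, I need a stack every 30 seconds for up to 30 minutes.
2. I will track in 3D, provisionally calling steps above 0.1 µm/s movement and checking that stationary puncta jitter less than that.
3. I will separate small from large puncta with a Gaussian mixture fitted to diameters, then report each class's moving fraction in a fixed window.
4. For movers, I will report speed, plus path length and net displacement divided by movie duration.
5. I will score splits and merges separately as 100 × events/(puncta × minutes).

The evidence behind this is narrow, and the overnight error is unmeasured, so I should compare displacements in our own movies with any proposed matching radius. Without a postsynaptic marker, I also cannot call a moving punctum a synapse.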